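A pharmacologist would naturally assume that a mutation outside the drug pocket leaves drug binding alone. Yet R509H, used to stop the kinase BRAF from pairing, also weakens the binding of some inhibitors, probably through linked changes of shape. A vanished response may just mean less drug bound.

Now take Rev, a horse virus protein that exports RNA from the nucleus. A mutation used to stop its self-association also mislocalizes it, so even RNAs that need little self-association stay behind. Each time, the intended defect takes the blame for an unintended one.

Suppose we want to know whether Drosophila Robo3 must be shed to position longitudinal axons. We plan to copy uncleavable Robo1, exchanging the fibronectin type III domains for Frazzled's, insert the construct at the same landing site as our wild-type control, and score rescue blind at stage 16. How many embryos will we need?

Before calculating, look at how much protein we are replacing to remove a single activity. Any other job done by that region is at risk, and replication only measures the combined damage more precisely. BRAF loses its hold on the drug, and Rev its location. Robo3 could lose RPTP69d, a partner that raises its surface level. Poor rescue would then persuade us, without justification, that shedding is required.

Our case is actually worse. In cultured cells, this swap eliminates detectable RPTP69d binding and, for unknown reasons, leaves Robo3 cleavage unchanged. Its behaviour in flies is unestablished, but no number of embryos makes it a sound test.

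So first map the cut, by fragment sizing or mass spectrometry, and build several small changes around it. At matched expression, demand less cleavage, retained Slit and RPTP69d binding, and a normal surface response to RPTP69d. If one passes, recheck cleavage in neural tissue, and use a pilot with that line to set your sample size.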